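The gene ail can sit intact in a Yersinia enterocolitica genome while a standard database search reports no hit. The same search finds a related species' copy, probably because that is closer to the stored reference. A successful positive control thus vouches only for the version of the target that it contains.

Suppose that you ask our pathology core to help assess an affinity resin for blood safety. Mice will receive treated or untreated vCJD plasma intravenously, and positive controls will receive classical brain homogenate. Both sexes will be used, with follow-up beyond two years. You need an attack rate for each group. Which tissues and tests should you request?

Your controls and test animals may develop different versions of the target, and an assay proved on one can be silent on another. Brain blots will detect prion protein (PrP) in the homogenate controls, as the search detects the relative's gene. Plasma recipients, however, can have deposits seen only by spinal cord immunohistochemistry, or transmissible illness with no detectable abnormal PrP. Their spleens are negative too, so the resin could appear better than it is.

Send us brain, spleen and entire cord from all mice, including healthy survivors and aged controls given uninfected plasma. Request brain and spleen blots, plus immunohistochemistry on all three tissues. SAF-32 is a suitable antibody, with pretreatment validated on positive and aged negative cord. A better search recovers ail, but no PrP test recovers every mouse, so also request blind lesion scoring and supply clinical records. Report attack rates with and without the suspected cases that have only signs or lesions.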